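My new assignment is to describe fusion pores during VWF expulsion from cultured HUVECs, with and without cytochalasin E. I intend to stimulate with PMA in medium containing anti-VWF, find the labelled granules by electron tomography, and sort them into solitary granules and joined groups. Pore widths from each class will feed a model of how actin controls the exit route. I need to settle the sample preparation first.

I must fix first and only then label external VWF with antibody and 10 nm gold. In these cells under PMA, antibody in the medium together with cytochalasin E sharply increases granule contacts, whereas the drug alone does not and antibody alone adds few. My joined class would therefore be swollen by the labelling procedure, and the model would assign that to actin loss. Antibody also hinders the VWF release I am trying to describe. I will measure pores only in drug and vehicle samples that were secreting without antibody.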